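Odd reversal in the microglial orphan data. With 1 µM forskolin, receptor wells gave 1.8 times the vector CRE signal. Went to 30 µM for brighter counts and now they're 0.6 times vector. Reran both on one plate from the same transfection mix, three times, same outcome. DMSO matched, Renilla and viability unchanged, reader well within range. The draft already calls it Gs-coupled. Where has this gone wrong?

Probably only in the draft. The reversal looks real, but CRE is too far downstream to establish Gs coupling. I'd consider three explanations:

1. My first suspicion is coupling to both Gs and Gi. CRE reports their net effect, so low forskolin favors seeing stimulation and high forskolin inhibition. In between, they can cancel.
2. The CRE response may be bell-shaped. Strong, prolonged cAMP signaling induces feedback through phosphodiesterases and ICER, so a Gs receptor could boost low forskolin and push high forskolin past the peak.
3. The boost may come from Gi-derived Gβγ enhancing some cyclase isoforms, or from calcium or ERK acting on CREB with no rise in cAMP.

Run forskolin from zero to 30 µM in half-log steps on receptor and vector cells, with and without overnight pertussis toxin at 100 ng/mL. Read CRE and, in parallel, cAMP directly after 15 to 30 minutes with IBMX. Include known constitutive Gs and Gi receptors as controls.

Suppression that disappears with pertussis toxin means Gi/o, and stimulation that persists or grows points to Gs as well. Raised cAMP without forskolin, with a toxin-resistant reversal only in CRE, supports Gs plus feedback. If cAMP never differs, try YM-254890 for Gq and a MEK inhibitor.

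Confirm by mini-Gs recruitment and Gi dissociation BRET, or with a receptor DNA titration in Gαs knockout cells, with and without rescue. Dual coupling should leave only suppression in the knockout. Recalibrate forskolin there, since losing Gαs can shrink the window.

Until then, write that the receptor modulates CRE activity depending on forskolin concentration, and show both results.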